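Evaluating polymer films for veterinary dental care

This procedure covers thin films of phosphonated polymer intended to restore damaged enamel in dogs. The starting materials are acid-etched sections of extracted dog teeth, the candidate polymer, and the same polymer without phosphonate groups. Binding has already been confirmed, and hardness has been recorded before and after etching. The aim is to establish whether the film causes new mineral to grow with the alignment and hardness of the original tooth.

1. Use artificial saliva as the main medium and log its ingredients. This choice matters most. A concentrated calcium phosphate buffer promises faster results, but can cover treated and untreated teeth alike in disordered mineral, even with trace fluoride. Spontaneous precipitation probably outruns the film, making a useful polymer appear inactive. Include such a buffer only as a side comparison.

2. Hold each medium at 37 °C for 24 hours without teeth, checking for sediment and tracking extinction at 405 nm. An increase points to bulk precipitation, and a subsequent decrease may reflect crystallization. If precipitation occurs, lower the calcium, phosphate or pH and repeat, because even a twofold dilution may still crystallize.

3. Try the medium on bare sections and sections bearing the unmodified polymer. Prefer conditions that leave both with little new mineral, since heavy background deposition conceals the film's contribution.

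4. Incubate all groups at 37 °C with fresh medium daily, collecting sections at roughly three and six days. Do not reject a film before the later point. Surface repair needs days, even when mineral converts within an hour in solution.

5. Image cross-sections for parallel crystals joined to the underlying enamel. Diffraction alone is inadequate because a random deposit also gives hydroxyapatite peaks.

6. Measure hardness by nanoindentation and report (treated − etched)/(sound − etched). This tests mechanical repair, with zero meaning none and one meaning full recovery.

7. Revisit the medium if disorder appears in all groups, since the film may not have been fairly tested. Prolong incubation if a thin aligned layer appears only with the film, since growth may be unfinished.

These conditions derive from limited in vitro work on peptides, so confirm them for polymers and dog enamel in the pilot. Artificial saliva may help through inhibitors as well as lower supersaturation. Gels, stabilized precursors or more fluoride may permit order in concentrated media.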